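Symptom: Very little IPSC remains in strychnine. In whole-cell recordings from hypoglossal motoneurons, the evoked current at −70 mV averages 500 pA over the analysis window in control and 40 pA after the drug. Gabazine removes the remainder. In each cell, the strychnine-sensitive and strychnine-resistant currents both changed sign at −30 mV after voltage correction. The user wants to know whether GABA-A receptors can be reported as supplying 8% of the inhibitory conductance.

A hasty amplitude ratio can understate GABA severalfold when its reversal lies much closer to the holding potential than glycine's does. That can happen because the two IPSCs sometimes reverse 10–15 mV apart, and up to about 30 mV negative to calculated ECl. Such cells need separate current-voltage curves and a comparison of their slopes.

These motoneurons, however, have a measured reversal of −30 mV for both components. Each has a driving force of −40 mV, which cancels from the ratio. The ordinary subtraction is valid, so proceed as follows.

1. Confirm that series resistance was stable and adequately compensated, so that control and drug sweeps represent essentially the same membrane voltage.
2. Average the control sweeps and those taken after strychnine reached its full effect. Subtract the baseline from each average.
3. Measure both over the same window after the stimulus.
4. Assign the remaining 40 pA to GABA-A receptors, as the gabazine block supports.
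5. Assign the difference, 500 − 40 = 460 pA, to glycine receptors.
6. Divide the remainder by the control response to get 40/500 = 8%. In conductance terms, this is 1 nS of GABA-A input and 11.5 nS of glycine input.
7. Do the same calculation for each cell before summarizing the group.

Report the share together with the holding potential, the common reversal, the stimulus and the window. Longer stimuli can favour the more sustained GABA response, and an electrode at the soma may underestimate distal inputs.

Labs differ on whether the two reversals separate, so check where each current changes sign again if you move to another cell type. For the present recordings, that check is already done. The small remainder reflects a small GABA-A conductance, and no further voltage series is needed.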